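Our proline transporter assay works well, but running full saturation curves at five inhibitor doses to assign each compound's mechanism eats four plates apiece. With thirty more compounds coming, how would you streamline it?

I'd replace the full matrix with inhibitor curves at two proline concentrations and classify compounds by their IC50 shift.

1. Use proline at about 0.2 and 5 times Km. A competitive inhibitor should show a fivefold higher IC50 at high proline, a pure noncompetitive one no change, and an uncompetitive one a fivefold lower IC50.
2. Run eight half-log doses in duplicate, centered near the known IC50, with both conditions on one plate from the same dilution series. Two compounds fit on a 96-well plate with controls, so thirty take 15 plates per pass instead of 120.
3. Give each proline concentration its own vehicle and fully blocked controls, and keep preincubation constant. Check that uptake is linear in both conditions. If you use radiolabel, high proline may need extra tracer to preserve counts.
4. Validate with two or three compounds you have already classified, then run the set on two separate days. If one you called noncompetitive gains potency at high proline, the shift may be real, since noisy Km estimates can hide an uncompetitive component.

Reserve full saturation curves for compounds you intend to advance and one representative per series. For intermediate shifts, which may indicate mixed inhibition, first repeat with a third proline concentration near Km. If the signal at high proline is poor, drop to 3 times Km and expect a competitive shift of about 3.3-fold. If the thirty are mostly close analogues, testing a few per series first could save even more.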